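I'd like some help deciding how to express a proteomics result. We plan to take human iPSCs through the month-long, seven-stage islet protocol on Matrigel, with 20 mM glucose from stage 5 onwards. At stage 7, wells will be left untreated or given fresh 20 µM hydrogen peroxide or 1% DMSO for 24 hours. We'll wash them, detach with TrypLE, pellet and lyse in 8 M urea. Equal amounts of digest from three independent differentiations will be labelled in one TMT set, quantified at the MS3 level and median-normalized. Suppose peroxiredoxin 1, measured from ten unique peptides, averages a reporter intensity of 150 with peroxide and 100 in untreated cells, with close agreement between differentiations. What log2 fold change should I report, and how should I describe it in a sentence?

In a TMT experiment, the same peptide from every sample is fragmented together, and each sample's reporter ion reflects its share of that peptide. Equal loading and median normalization make the ratio a measure of abundance relative to the overall proteome. Co-isolated peptides can compress ratios towards one, but MS3 quantification removes much of that interference, and any remainder would tend to make your increase a slight underestimate. Ten unique peptides and close agreement across three differentiations give the estimate good support. Untreated cells are the appropriate reference, since peroxide is added in aqueous solution.

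The ratio is 150/100 = 1.5, so report a log2 fold change of +0.58.

You could write: "Peroxiredoxin 1 abundance was 1.5-fold that of untreated controls, a 50% increase, in stage 7 iPSC-derived islet cells after 24 hours of treatment with 20 µM hydrogen peroxide (log2 fold change 0.58; ten unique peptides; three independent differentiations)."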